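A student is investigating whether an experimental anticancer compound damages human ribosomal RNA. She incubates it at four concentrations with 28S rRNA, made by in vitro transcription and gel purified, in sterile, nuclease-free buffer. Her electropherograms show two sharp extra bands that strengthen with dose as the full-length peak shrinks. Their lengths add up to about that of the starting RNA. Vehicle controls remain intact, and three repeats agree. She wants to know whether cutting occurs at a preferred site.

Question 1. Which step will do most to establish where the RNA is cut?

She should map the new ends, for example by primer extension beside a sequencing ladder, with vehicle-treated RNA for comparison. Two fragments whose lengths sum to that of the parent already suggest one preferred site. A treatment-dependent stop at the predicted position would support that reading.

Question 2. Sharp rRNA bands after drug treatment sometimes call for a Mycoplasma test first. Why can she proceed without one?

That precaution applies to RNA extracted from cultured cells, where infection can replace the usual diffuse drug response with discrete bands in every replicate from a stock. Her RNA was transcribed in a tube and treated in buffer. There was no culture to become infected, so the ordinary interpretation stands.

Question 3. What may she conclude if the mapped end matches the fragment sizes?

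She may report dose-dependent cleavage at a preferred site under her reaction conditions. Whether that site is also cut within assembled ribosomes in living cells requires a separate experiment.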